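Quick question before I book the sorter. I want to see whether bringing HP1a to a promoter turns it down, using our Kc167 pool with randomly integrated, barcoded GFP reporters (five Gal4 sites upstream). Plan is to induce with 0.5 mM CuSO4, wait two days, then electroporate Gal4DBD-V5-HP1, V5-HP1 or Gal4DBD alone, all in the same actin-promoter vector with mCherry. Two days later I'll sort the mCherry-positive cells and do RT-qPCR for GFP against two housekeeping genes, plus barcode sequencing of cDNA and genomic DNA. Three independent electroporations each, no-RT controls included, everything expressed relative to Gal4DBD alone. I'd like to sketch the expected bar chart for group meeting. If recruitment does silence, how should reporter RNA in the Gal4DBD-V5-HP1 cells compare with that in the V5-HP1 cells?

My first thought is whether RNA made before electroporation could hide silencing. With a GFP mRNA half-life of very roughly 2–8 hours, and allowing a day for the fusion to accumulate and act, I get three to twelve half-lives before sorting. That leaves about an eighth of the old RNA at most, and division dilutes it further. GFP protein would linger, but you aren't measuring that. I'd keep copper in the recovery medium so that induction continues equally in all arms.

Could the fusion simply accumulate more than V5-HP1, making dose look like tethering? With the same vector and mCherry gate, I'd guess they differ by a few-fold at most. Binding at five Gal4 sites should raise HP1 concentration at the promoter by orders of magnitude, while free HP1 merely adds to an abundant endogenous pool. Dose is therefore an unlikely explanation, and a V5 blot would compare the levels directly.

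If recruitment silences, I expect less reporter RNA with Gal4DBD-V5-HP1 than with V5-HP1. I'd sketch Gal4DBD at 1, V5-HP1 near 1 or slightly below, and the fusion clearly lower, using 0.5 as an illustrative height. Barcode cDNA/gDNA ratios should show repression varying by integration site, but I'd scale them to the qPCR, because normalising to sequencing depth removes a shared drop.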